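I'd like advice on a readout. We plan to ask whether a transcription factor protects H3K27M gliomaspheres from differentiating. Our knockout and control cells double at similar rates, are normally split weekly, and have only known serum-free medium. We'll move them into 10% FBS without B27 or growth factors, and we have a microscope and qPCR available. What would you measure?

Your sense of these cells' pace comes from comfortable conditions, and you are about to put them in harsh ones. Whenever conditions slow a response, the accustomed waiting time can make it seem to have vanished. Neurons in thick, cool spinal slices can look indifferent to a channel blocker that works after an hour or more, probably partly because it arrives slowly.

On your weekly rhythm, controls would seem as unable to maintain spheres as knockouts, and you might dismiss the factor. Both attach, and any control recovery follows two to three weeks of increased death.

So measure the floating spheres that reappear after four to five weeks in serum. Put a million cells in each uncoated T25, avoid passaging, and save the floating cells whenever you feed. Count ten random fields per flask in three experiments. For qPCR at week ten, put spheres and attached cells in different tubes, because attached controls can turn the factor off and mask the difference from your knockout.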